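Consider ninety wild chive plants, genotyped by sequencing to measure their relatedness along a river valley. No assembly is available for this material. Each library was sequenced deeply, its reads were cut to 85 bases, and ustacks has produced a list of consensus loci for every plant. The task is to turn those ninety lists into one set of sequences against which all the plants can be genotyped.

A shared restriction fragment yields many reads but ordinarily one consensus per plant. Consensuses therefore resemble reads from one locus, and ustacks can cluster them, replacing cstacks, which can silently lose most shared tags, especially deep ones.

Each record represents a whole locus, so pool them as sample-labelled FASTQ and use `-m 1 -M 2 -N 4`. Distinct labels measure presence, so 50% means keeping clusters with at least 45.

Alleles surviving separately would attract their own reads and hide heterozygotes. Hence, before aligning, keep one tag per blastn group with at least 98% identity.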